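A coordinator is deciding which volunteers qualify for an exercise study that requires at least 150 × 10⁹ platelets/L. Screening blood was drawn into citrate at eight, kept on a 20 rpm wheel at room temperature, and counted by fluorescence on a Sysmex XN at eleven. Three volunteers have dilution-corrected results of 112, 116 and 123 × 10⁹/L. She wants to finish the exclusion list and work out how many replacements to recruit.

**1. These citrate tubes spent three hours turning on a wheel. Why does that matter for enrollment?**

Continuous motion gathers platelets into clumps that escape counting, even by fluorescence. The expected shortfall is around 30%, roughly double that in a stationary tube. Correcting for dilution restores none of it, and a customary 15% allowance would still leave all three volunteers below the cutoff.

**2. How many replacements are needed?**

Possibly none. Estimate each fresh count as measured count / (1 − fractional loss). Dividing by 0.70 gives approximately 160, 166 and 176 × 10⁹/L, so all three probably qualify. Do not multiply by 1.1, because dilution has already been accounted for.

**3. What should the coordinator do before deciding?**

She should mark them as pending, record the measured values, and label the estimates approximate. Individual losses vary too widely to establish eligibility by arithmetic. She should then obtain promptly counted EDTA samples. Anyone whose platelets clump in EDTA needs citrate counted immediately or magnesium sulfate kept upright and still, since the wheel would lower that count by about a third too.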